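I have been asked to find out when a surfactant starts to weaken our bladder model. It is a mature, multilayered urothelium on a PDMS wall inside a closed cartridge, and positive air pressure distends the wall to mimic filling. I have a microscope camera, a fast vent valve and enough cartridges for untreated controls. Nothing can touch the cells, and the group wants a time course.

My first thought is to compare distension, but the PDMS probably dominates stiffness. That does not rule out timing. Soft tissue can apparently add enough damping to prolong recoil by something like half, so I need the retardation time, τ_c.

I will check that steady strain is linear in pressure, hold about 10% stretch and vent abruptly. Five seconds or more of focused video, at a minimum of ten frames per second, should do. From landmark spacing I will fit ε(t) = ε_rest + A·exp(−t/τ_c), omitting the instant jump and checking residuals.

The reference matters most. After the time course, I will trypsinize each cartridge for about an hour, confirm it is bare and repeat without touching the air lines. Damage should move τ_c toward that value while controls stay level. This gives me an integrity index, though no Young's modulus.

Other groups have had mixed results, and our geometry needs its own calibration. I will first see whether the seeded-to-bare gap exceeds release and cartridge scatter, then compare it with junction staining.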